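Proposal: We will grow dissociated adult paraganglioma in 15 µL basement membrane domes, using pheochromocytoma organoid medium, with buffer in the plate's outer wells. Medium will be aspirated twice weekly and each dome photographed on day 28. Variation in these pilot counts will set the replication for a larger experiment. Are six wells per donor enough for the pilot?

Review: Evaporation would be the usual objection, but your buffer wells address it. My concern is that one region stands for the entire culture while liquid from the rest is thrown away. Whenever the target can move between compartments, this measures its whereabouts as much as its abundance. Chemists risk the same when washing amine-coated particles with acetone: the fluorinated pollutants they want can leave in the wash, probably because their binding is partly hydrophobic.

Here, counts could run low, and your replication would rest on variation in what stayed behind. In adult pheochromocytoma, organoids can emerge outside the dome from about day 14, while cells inside contract into a dense cluster resembling one giant organoid. For paraganglioma this is only a suspicion, so test it in the pilot. Scan wall to wall at 4× at plating and weekly, feed by hand, and inspect spent medium. Tally outside organoids, inside organoids and dense clusters separately, then calculate replication from whole-well organoid counts that exclude the clusters.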